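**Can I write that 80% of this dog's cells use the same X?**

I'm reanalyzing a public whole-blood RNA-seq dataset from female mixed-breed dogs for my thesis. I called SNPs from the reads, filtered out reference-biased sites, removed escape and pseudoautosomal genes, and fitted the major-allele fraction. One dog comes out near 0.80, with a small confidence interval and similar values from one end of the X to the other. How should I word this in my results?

**Best answer**

For now, call it "X-linked allelic imbalance." Some public samples are lopsided on autosomes as well, and they can pass every check you describe. Nobody has pinned down why, though mixed material from different animals could do it.

Pick the two autosomes closest in length to the X in your dog assembly. Rerun everything on that dog's reads, including variant calling, with unchanged thresholds. Fold the reference fractions using x = max(r, 1 − r), then fit Normal(x; μ, σ) + Normal(x; 1 − μ, σ) by maximum likelihood, with at least ten SNPs per chromosome and μ between 0.5 and 1. Fit the X that way too.

**If either autosome hits 0.60, drop the dog.** One is enough: dogs sometimes show imbalance on just one, and whatever causes it might affect the X. The cutoff is a rule of thumb, so run your other dogs and see whether they mostly sit at 0.50–0.60.

If both pass, write that roughly 80% of sampled blood cells share an active X, parental origin undetermined. Artifacts peculiar to the X remain possible.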